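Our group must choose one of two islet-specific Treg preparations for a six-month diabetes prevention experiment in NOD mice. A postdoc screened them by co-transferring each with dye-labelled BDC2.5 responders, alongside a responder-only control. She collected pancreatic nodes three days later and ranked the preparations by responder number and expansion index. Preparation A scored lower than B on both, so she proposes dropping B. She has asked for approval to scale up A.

**Review**

Hold the scale-up, because this screen could have ranked the preparations backwards. Antigen-specific Tregs appear both to slow division and to keep divided cells from leaving the node. B might score badly because it confines responders that would otherwise reach the pancreas. The expansion index offers no protection, as it describes only the cells still present.

Base the choice on the following repeat.

1. Use responders alone to establish when division starts, when progeny reach the spleen and when node numbers drop.
2. Compare A, B and no Tregs on consecutive days spanning those events, provisionally days 3 to 5. Allow at least three to five mice for each condition on each day.
3. Obtain absolute responder numbers, with Tregs excluded, from pancreatic nodes, spleen, pancreas and an inguinal node. Together with the extra days, this matters most.
4. Examine dilution in every sample. Where both undivided and divided cells suffice for fitting, calculate ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ the count in generation i. Late profiles may look falsely alike, since the dye resolves about nine divisions at most.
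5. Stain for Annexin V, viability and, in this Th1 response, CXCR3, so that death or impaired homing is not mistaken for slower division.
6. Favour the preparation that reduces dilution and counts across sites over time without raising apoptosis. Do not penalize a crowded node if spleen and pancreas counts are low, or a node that keeps filling while controls empty. Both suggest delayed exit.
7. Check the ranking in extra groups given FTY720 daily from just before transfer, since the antigen is already present. Confirm that almost no divided responders reach the spleen. Differences in division that survive this block are unlikely to come from egress.

Support for retention is indirect and comes from infection, so its size in NOD mice is uncertain. A may still prove the better suppressor, but keep both preparations until these data are in.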